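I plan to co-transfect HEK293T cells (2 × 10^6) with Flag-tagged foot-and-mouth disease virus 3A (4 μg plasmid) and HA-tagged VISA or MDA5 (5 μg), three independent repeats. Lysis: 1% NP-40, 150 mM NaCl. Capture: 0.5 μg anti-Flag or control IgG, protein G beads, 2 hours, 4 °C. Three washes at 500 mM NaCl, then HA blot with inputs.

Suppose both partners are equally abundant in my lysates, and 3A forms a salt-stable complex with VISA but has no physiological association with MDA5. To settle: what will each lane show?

With this much plasmid, it is fair to ask whether 3A would bring down any abundant HA-tagged protein. To blur your result, though, nonspecific binding would have to survive detergent and three 500 mM NaCl washes at a level approaching that of a real complex. Flag and HA have no appreciable affinity for each other, and high salt removes much of the weak electrostatic binding, including RNA-mediated contacts that might retain MDA5. Your design also tests this directly: control IgG reports sticking to beads and antibody, while equally abundant MDA5 carries the same tag as VISA. I would expect a trace at most on long exposure.

The other consideration is that 3A and VISA are both membrane-anchored, so they could travel together in incompletely dissolved membrane, which soluble MDA5 would not control for. However, 1% NP-40 generally solubilises these membranes well, and clearing the lysate removes large fragments. Any remaining carryover should be small beside the stable complex you have specified.

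On the HA blot, both input lanes should therefore show bands of similar strength, with VISA at roughly 70 to 75 kDa, possibly with a smaller species, and MDA5 at roughly 120 to 140 kDa. The anti-Flag lane from cells expressing 3A and VISA should show a clear VISA band, and its control IgG lane should be blank at that position. For 3A with MDA5, both the anti-Flag and IgG lanes should be blank or nearly so at the MDA5 position. If your secondary recognises the capture antibody, all precipitate lanes will also show heavy and light chains near 50 and 25 kDa, below both full-length targets. A Flag reprobe should show 3A near 20 kDa in both inputs and both anti-Flag precipitates, confirming that capture also worked in the MDA5 sample.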